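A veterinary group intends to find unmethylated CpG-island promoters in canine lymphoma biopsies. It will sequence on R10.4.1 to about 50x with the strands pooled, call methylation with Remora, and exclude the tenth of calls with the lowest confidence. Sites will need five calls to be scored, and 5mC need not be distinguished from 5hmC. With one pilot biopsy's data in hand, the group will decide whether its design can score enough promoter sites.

Question 1. Can the group predict the share of scorable sites from 90% of 50x?

No. That assumes the filter thins every region equally. In human and mouse data, islands, promoters and GC-rich regions lose disproportionately, so sites fall below the minimum while mean coverage looks comfortable. Unmethylated sites go missing far more often than fully methylated ones. Dropout in dogs and with pooled strands isn't established, so the group must measure its own.

Question 2. What should it calculate from the pilot?

It should fix the threshold genome-wide and record total and passing calls at each site, pooling strands as planned. The key step is to count, within each genomic context, sites that meet the five-call minimum before filtering and miss it afterward. Sites already under five are reported separately.

Next it should flag survivors whose discarded fraction is above the genome-wide one. In human CpG-rich promoters, such sites are called methylated with lower precision. Any power calculation should use passing calls at the target promoters. Many lost or flagged targets would call for Rockfish, which keeps every call.

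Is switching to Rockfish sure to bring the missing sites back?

No. In human data, about half of the missing unmethylated sites are also missed by an unfiltered caller. Rockfish recovers about five percentage points more of the unmethylated sites there and is more accurate at flagged CpG-rich promoter sites. The group can find its gain in dogs by running both callers on the pilot.

Question 3. How should the group decide?

Rockfish takes substantial computing and does not consistently improve genome-wide correlation with bisulfite, so the choice should rest on the targets. Its inability to separate 5mC from 5hmC is no obstacle here. If few promoter sites are lost or flagged, the group should keep its design and report the loss. If many are, it should use Rockfish.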